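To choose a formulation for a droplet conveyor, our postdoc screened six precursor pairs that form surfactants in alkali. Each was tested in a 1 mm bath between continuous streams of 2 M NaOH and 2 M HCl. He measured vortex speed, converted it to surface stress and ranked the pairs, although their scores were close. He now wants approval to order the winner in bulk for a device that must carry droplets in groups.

Hold the order, because this ranking may mostly measure the feeds. Molar acid and base can drive vortices at this depth without surfactant, possibly through buoyancy, so converting all the speed into surface stress is unjustified. Repeat each candidate with one precursor missing, then the other, leaving feeds, depth and rate unchanged. Measure circulation speed and droplet grouping separately. Motion that persists in both blanks does not require the product. Choose the pair that most improves grouping and group delivery over its blanks, since the feeds may provide transport while the surfactant provides clustering.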